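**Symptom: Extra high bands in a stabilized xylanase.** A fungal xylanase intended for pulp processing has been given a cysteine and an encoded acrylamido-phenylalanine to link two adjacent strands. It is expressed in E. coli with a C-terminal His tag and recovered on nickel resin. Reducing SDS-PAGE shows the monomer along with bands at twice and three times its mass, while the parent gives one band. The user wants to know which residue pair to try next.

Retest the same pair without the His tag. With this electrophile, tagging and nickel purification can produce oligomers even at a good site, so moving the residues now may waste a sound design.

1. Insert a TAA stop before the tag. Cleaving it after purification may come too late.
2. Purify by ion exchange, choosing the resin and pH from the xylanase's isoelectric point and stability. Mild acidity, if tolerated, should slow thiol reactions. Check fractions for amber-truncated chains.
3. Incubate overnight near pH 8.5 to encourage closure, then return to neutral buffer.
4. Repeat the gel beside the parent and tagged preparations. Remove any remaining dimer by gel filtration.
5. Treat a sample with iodoacetamide and measure its mass. Acrylamide stapling is mass-neutral, but each free cysteine gains 57 Da, so allow for any native ones.
6. Measure melting temperature and activity before accepting the site.

The evidence for this problem is qualitative and comes from myoglobin, and the cause is unknown. The side-by-side gel will show whether the purification route matters for your enzyme.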